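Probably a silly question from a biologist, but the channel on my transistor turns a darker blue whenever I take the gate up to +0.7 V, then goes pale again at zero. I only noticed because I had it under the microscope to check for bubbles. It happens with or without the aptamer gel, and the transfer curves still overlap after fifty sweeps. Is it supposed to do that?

Yes, assuming your channel is PEDOT:PSS, the usual material in these transistors. It is electrochromic, so you are watching it switch. A positive gate voltage pushes cations into the film and reduces the PEDOT to its dark blue, poorly conducting form. At zero it reoxidizes, turning pale and conductive again. The colour comes from the polymer, which is why the gel makes no difference, and fifty overlapping sweeps show that the process is reversible.

Carry on as you are. Just avoid parking it at +0.7 V for long periods, since reduced PEDOT reacts with dissolved oxygen and slowly ages. The colour also makes a handy check: if a device stops responding and no longer darkens, look first at the gate connection and electrolyte contact.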